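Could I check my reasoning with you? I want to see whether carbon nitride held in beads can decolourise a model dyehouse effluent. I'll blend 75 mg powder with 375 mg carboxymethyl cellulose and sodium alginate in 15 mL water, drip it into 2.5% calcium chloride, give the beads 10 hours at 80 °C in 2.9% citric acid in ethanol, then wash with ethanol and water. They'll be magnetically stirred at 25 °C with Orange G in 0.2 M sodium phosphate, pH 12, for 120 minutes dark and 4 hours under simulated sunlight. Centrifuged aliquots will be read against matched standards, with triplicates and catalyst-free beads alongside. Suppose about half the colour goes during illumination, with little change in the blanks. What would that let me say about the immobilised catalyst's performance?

Let's follow the beads into the reactor and ask what holds them together. Initially it is calcium bridging the carboxylate groups. The hot citric acid treatment then exchanges some calcium for protons, leaving insoluble acid-form polymer, and may add some ester crosslinks, although 80 °C is mild for that reaction.

Now we put them in 0.2 M sodium phosphate at pH 12. Phosphate strips out the remaining calcium as insoluble calcium phosphate, while sodium takes its place. The alkali deprotonates the acid groups, making the chains repel each other and dissolve, and it also hydrolyses the esters. So the medium attacks every kind of link we have, with a stir bar adding abrasion.

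Would enough catalyst escape to matter? A little shedding would not, but here we have a large excess of phosphate and six hours of exposure. We should expect severe swelling and breakup, probably well under way during the two dark hours. The released carbon nitride will remain active, and may be better lit and more accessible to dye than it was inside the beads.

Our checks would not expose this in the absorbance data. Centrifuging removes the freed powder before we read the sample. Catalyst-free beads can dissolve without changing the colour, so the blanks stay flat. Matched standards handle the dye's spectral shift at high pH, but say nothing about where the catalyst is.

We could therefore say that carbon nitride promotes decolourisation in this mixture, but the 50% loss would most likely come largely from suspended powder and fragments, so it would not measure immobilised performance. First, let's stir beads in the buffer for six hours and check their recovery and the liquid's turbidity. We can also sieve them out midway through illumination and see whether the uncentrifuged liquid keeps bleaching. Then we need either a near-neutral, phosphate-free medium or, if pH 12 is essential, an alkali-stable support.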